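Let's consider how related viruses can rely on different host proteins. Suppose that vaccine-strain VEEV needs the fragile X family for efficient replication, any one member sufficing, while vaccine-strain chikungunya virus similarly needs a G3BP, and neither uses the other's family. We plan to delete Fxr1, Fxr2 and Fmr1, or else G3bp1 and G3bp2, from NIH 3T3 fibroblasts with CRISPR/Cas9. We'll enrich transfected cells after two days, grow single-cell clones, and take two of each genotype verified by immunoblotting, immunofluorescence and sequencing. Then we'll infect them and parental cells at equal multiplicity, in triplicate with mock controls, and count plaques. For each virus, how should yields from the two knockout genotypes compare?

We are comparing single-cell clones with a parental population, so let's ask what differs besides the deleted genes. Each clone has been through transfection and a bottleneck, and may differ in growth, viral entry or interferon response. Those quirks would not cancel against the parent. However, they would typically shift yields by roughly a few fold, whereas losing a needed replication factor should cost orders of magnitude. To fake our pattern, they would also have to hit just one virus in both clones of one genotype, and just the other virus in both clones of the second. That is very unlikely.

Next, these proteins have jobs of their own in translation and stress granules. Could their loss change permissiveness in general? It might do so modestly, and we shouldn't assume that the effect cancels exactly between viruses. But each knockout has a built-in check, since good growth of the virus that doesn't need the missing family shows that the cells can still support an alphavirus. Redundancy won't conceal the effect either, because we remove every member and verify the loss.

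Finally, equal multiplicity doesn't make the two viruses equally productive in 3T3 cells. We therefore compare each with its own parental yield, titrating the supernatants on the same permissive indicator line. Harvesting during the rise in titre keeps a slowed virus from catching up after the parental culture has plateaued.

We should see a reciprocal pattern. VEEV should yield far less from the Fxr1/Fxr2/Fmr1 triple knockouts than from the G3bp1/G3bp2 double knockouts, which should be near parental levels. Chikungunya virus should yield far less from the G3BP double knockouts, possibly little above residual inoculum, while staying near parental levels in the fragile X triple knockouts. Both clones of each genotype should agree in direction, and the mocks should give no plaques.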